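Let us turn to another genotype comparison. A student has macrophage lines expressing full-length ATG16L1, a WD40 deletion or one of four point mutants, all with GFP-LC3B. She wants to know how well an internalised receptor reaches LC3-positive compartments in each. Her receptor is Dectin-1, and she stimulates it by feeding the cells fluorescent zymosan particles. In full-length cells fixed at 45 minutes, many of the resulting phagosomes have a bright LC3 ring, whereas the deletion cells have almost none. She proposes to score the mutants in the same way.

Should she change anything? Recall when stimulation alone lets us down. With IL-10RB, the meeting with LC3 is probably so brief that fixed cells show little overlap whatever their genotype. In that case we pretreat with bafilomycin A1 to make the overlap visible, and its dependence on WD40 does not stop that from working.

Now look at what she is feeding her cells. Zymosan triggers LC3-associated phagocytosis, and the rings last long enough that she already sees plenty of them. There is no hidden signal to recover. Moreover, this process is known to require the V-ATPase, so bafilomycin would suppress the very rings she wants to count. Her proposal is right, and she should proceed with particles alone.

First, she plates all six lines together, having checked that their GFP-LC3B levels are comparable. Second, she gives each the same number of particles per cell and spins them down briefly so that uptake starts together. Third, she incubates at 37°C for her 45 minutes, washes away loose particles and fixes every line identically. Fourth, she images with constant settings, excluding particles that are merely stuck to the outside.

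Fifth, with the sample names hidden, she counts the ringed phagosomes in each cell and divides by all the phagosomes in that cell. She reports the number of phagosomes too, because a mutant that eats less is different from one that recruits LC3 poorly. Sixth, she places each mutant on a common scale by subtracting the deletion's score and dividing by the difference between full-length and deletion.

Finally, she repeats the experiment on separate days, confirming each time that the two controls are well apart before she ranks anything. If a mutant then gives few rings despite normal uptake, she can take the ordinary reading, which is that it recruits LC3 to phagosomes poorly at that time point.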